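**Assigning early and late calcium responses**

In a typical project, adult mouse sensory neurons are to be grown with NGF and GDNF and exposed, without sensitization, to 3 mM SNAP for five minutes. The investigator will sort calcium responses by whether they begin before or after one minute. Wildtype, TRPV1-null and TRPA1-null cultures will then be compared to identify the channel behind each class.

The two deletions do not behave symmetrically. Losing TRPA1 removes the late class and largely preserves the early one. Losing TRPV1 nearly eliminates both, although TRPA1 carries the late class. Late responders drop from roughly a quarter of neurons to background, so a larger sample is unlikely to help. Mustard oil remains effective and gives no sign of the deficit.

Each knockout therefore needs a pharmacological counterpart. Treat wildtype cultures with 1 µM BCTC against TRPV1 or 100 µM AP-18 against TRPA1, from three minutes before SNAP. Expect about two in three late responders to persist in BCTC, and hardly any in AP-18.

Because laboratories using different agonists report different outcomes, begin with a small comparison of untreated wildtype, BCTC-treated wildtype and TRPV1-null cells. Score both the frequency and the magnitude of responses, and use capsaicin to confirm full blockade. Assign a class to TRPV1 when drug and deletion both remove it, and to TRPA1 when it resists BCTC but is removed by AP-18.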